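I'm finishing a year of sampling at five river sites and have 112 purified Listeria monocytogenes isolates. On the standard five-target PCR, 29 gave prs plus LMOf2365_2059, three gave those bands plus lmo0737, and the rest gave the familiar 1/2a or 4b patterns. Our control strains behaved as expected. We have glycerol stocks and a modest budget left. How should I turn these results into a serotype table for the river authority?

Spend the remaining money on those 32 isolates. The pattern in your 29 normally means 1/2b, 3b or 7, but two other groups found in water share it. Serotype 4b strains of sequence type (ST) 782 lack LMOf2365_1900, and some 1/2a strains have lost lmo0737 and gained LMOf2365_2059. Reading straight from the key could inflate 1/2b at the expense of both. Controls and reruns cannot reveal this, because the bands are accurate.

1. Make separate columns for PCR profile, final serotype and supporting method. Mark the 29 as provisional.

2. Flag the three with lmo0737. This dual profile is real in pure cultures, and characterized examples have been 1/2a. Check for LMOf2365_1900, which would indicate the 4b variant IVb-v1.

3. Sequence all 32 and cluster them with references of known serotype by core-genome multilocus sequence typing (MLST). Disregard the software's PCR-serogroup field. Expect 1/2a in lineage II and true 1/2b in lineage I. Identify the clone too, since ST782 also belongs to lineage I.

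4. If serology is easier to obtain, send live cultures for full O and H typing instead. You need O antigens to separate 4b from 1/2b, and H antigens to separate 1/2a from 1/2b.

5. If you can afford neither, screen by seven-locus MLST or extra lineage-specific and 4b-specific PCR targets, bearing in mind that those markers can move too. Report unverified two-band isolates as "PCR profile IIb, serotype unconfirmed."

6. Resolve conflicts in favour of serology or the core genome. Examine the marker and its flanking genes to tell true loss from an assembly gap. Do not assume that isolates of one ST share a band pattern.

The PCR is accurate for most common clones, and the frequency of these exceptions in nature is unknown. Give the authority your own error rate by dividing the number reassigned by the number of 1/2b-profile isolates independently checked.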